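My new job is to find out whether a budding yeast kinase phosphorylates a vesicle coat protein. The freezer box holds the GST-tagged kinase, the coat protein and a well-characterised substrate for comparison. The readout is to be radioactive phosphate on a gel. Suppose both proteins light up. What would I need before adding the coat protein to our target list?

I'd need the band to survive without GST. Human VRK1 is my warning: losing GST costs it all detectable radiolabelling of free histone H3, yet its established substrate, BAF, is unaffected. So my comparison substrate could look fine and still mislead me. I don't know whether this yeast enzyme does likewise.

I'll make a His-tagged version and run it beside the fusion on both proteins, with matched molarity and unsaturated bands. If only the coat signal vanishes, I'll put it down to the GST preparation. If it stays, the protein goes on our list.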